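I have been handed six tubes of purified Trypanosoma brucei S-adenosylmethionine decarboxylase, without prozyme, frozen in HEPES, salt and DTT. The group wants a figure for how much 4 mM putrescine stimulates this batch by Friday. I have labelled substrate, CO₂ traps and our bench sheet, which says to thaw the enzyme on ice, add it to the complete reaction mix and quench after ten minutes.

There is no putrescine in that storage buffer, so the enzyme would first meet its activator as the clock starts. Activation of this enzyme appears to be slow even at millimolar concentrations. Following the sheet, I could quench while much of the increase was still to come and report too small a figure.

I will reverse the order. I'll make two capped tubes of 30 µM enzyme without substrate, give one 4 mM putrescine and the other buffer, and hold both at 37°C for two hours. That reportedly allows full stimulation without changing basal activity. Then I'll start with a little warm labelled substrate, keeping putrescine at 4 mM in its arm, seal at once with the traps, and add acid within the linear range. My answer is the ratio of blank-corrected rates, with putrescine over without.

The two hours rests on a reported observation, so I'll also try waits of 0, 30, 60, 120 and 180 minutes. I want a stimulated plateau and a steady control, since a fading control would exaggerate the ratio.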